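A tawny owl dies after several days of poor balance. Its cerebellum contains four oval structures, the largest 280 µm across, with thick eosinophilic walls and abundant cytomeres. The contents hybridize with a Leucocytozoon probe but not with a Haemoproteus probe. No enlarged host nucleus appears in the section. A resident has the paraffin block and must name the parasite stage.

Most people would first match the size and wall to a megalomeront. Why is that insufficient?

Ordinary meronts, usually under 50 µm each, can pack a vessel to form a mass of 200 to 300 µm. The vessel wall then passes for a capsule. Both stages contain cytomeres and bind the probe.

What should the resident do with the block?

She should cut adjacent 2 µm sections for H&E, hybridization and alpha-smooth muscle actin immunohistochemistry, checking that normal vessels label. She should seek actin in or just around the wall, together with a flat to cuboidal lining, erythrocytes within an intact wall, and branches. Further levels may reveal a central body, the greatly enlarged host nucleus.

How do the findings determine the name?

Actin labeling with vascular anatomy supports "intravascular meront cluster." One enlarged host cell with a central body supports "megalomeront." Anything else remains undetermined. The criteria are unvalidated, and several features must agree across sections, since capsular myofibroblasts can express actin and ruptured megalomeronts can admit blood.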